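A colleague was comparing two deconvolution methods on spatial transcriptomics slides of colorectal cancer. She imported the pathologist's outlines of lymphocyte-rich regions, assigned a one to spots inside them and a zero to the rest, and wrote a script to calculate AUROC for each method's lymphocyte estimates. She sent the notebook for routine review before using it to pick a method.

Her script could crown the wrong method, the reviewer replied, because pathologists can pass over entire dense infiltrates, and whichever method finds them is penalized. Those zeros needed checking. He advised pooling both methods' strongest predictions outside the outlines, then adding equally many random spots and a sample of outlined ones. Another pathologist should grade the shuffled crops for infiltration, seeing neither categories nor predictions. Should the contested spots outgrade the random ones and resemble the outlined ones, she should correct the individually confirmed spots and see whether the ranking holds.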